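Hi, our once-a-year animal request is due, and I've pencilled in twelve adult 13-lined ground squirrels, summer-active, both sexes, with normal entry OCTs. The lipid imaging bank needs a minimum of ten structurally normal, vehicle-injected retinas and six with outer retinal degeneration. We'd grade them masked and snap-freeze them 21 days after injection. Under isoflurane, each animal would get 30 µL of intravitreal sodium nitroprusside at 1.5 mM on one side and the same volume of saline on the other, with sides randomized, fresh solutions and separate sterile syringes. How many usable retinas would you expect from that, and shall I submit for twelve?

The saline eye has an eventful few minutes for a control. A needle passes close to the lens, 30 µL enters a small globe, pressure rises, and some fluid may escape on withdrawal. Over the next three weeks, any detachment, bleeding or inflammation could cost it a normal grade. Entry OCTs exclude existing lesions and separate syringes prevent carryover, but neither protects against this injury. You can lose only two of twelve. If each eye has a 90% chance of passing, you reach ten about 89% of the time, and at 80% you do so only about 56% of the time. Those rates are planning assumptions, but neither is extreme.

Meanwhile, the other eye receives 45 nmol of nitroprusside. Fresh solution protects its potency, though reflux and uneven spread could leave some retinas barely affected and others damaged beyond the outer layers. Needing only six gives you more room here, since a 70% success rate would meet that target about 96% of the time.

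The squirrel then wakes and carries both eyes for 21 days, so every control retina shares a circulation with a degenerating one. The dose is too small for general cyanide poisoning to be a serious concern, and dilution argues against direct toxicity in the opposite eye. An inflammatory or neural response in that eye is harder to exclude. It is only a risk, but it could affect many controls together, and masked grading would detect the loss without replacing the tissue.

I would budget on about eight degenerate and ten normal retinas from your design, with fewer normal ones if the fellow eyes react. That puts the expected yield right at the minimum, with a year's wait to repair a shortfall. Extra animals given only saline address both threats, because each supplies two controls with no nitroprusside exposure. Submit for eighteen, treating twelve as planned and requesting bilateral saline for the other six.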